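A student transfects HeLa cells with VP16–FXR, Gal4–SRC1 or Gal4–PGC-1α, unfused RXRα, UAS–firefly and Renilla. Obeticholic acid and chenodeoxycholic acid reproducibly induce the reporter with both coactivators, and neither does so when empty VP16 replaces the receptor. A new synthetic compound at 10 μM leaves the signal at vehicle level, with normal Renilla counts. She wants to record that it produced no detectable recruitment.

Question 1: When can a missing receptor partner make a flat result misleading in this assay?

Answer: This can happen when FXR is overexpressed without added RXR. Gal4 takes care of DNA binding, but coactivator recruitment may still need the partner. Weak agonists can then look inactive with SRC1, and even potent ones can look inactive with PGC-1α.

Question 2: Does that concern apply to her experiment?

Answer: It does not, because her transfection already includes unfused RXRα. Both coactivators also respond to the weaker agonist as well as the strong one, and those responses require FXR. She has no reason to redesign the mix.

Question 3: How should she analyze and report the compound?

Answer: She should proceed as planned, dividing its firefly/Renilla ratio by the vehicle ratio from the same plasmid mix. A value near 1 supports reporting no detectable recruitment of either coactivator at 10 μM in these cells with RXR present. As usual, that conclusion covers only the concentration and constructs tested.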